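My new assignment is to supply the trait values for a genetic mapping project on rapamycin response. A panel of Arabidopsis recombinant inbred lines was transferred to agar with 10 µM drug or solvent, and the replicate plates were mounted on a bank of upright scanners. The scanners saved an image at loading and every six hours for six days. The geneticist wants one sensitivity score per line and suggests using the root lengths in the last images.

First I must split each root's growth into days, using the tip positions in scans taken 24 hours apart. For each line, I will compute R = mean daily gain on drug / mean gain on solvent over that same day, and plot it with uncertainty from the replicate plates.

The last images alone could give us a poor trait. Roots on this much rapamycin may regain normal speed after a day or two, conceivably because it precipitates in the gel. Final lengths could then hide two thirds or more of the inhibition, leaving smaller differences to map. That behaviour is only thinly documented, but our archive will show whether it happens here.

I will inspect a subset and fix the scoring window before any mapping. If R moves back towards 1, every line gets scored over the same initial stretch, probably 48 hours. The score will be its treated-minus-control difference in mean log growth, adjusted for plate. I will send the curves and recovery times separately. If R stays low throughout, total growth since loading will serve.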